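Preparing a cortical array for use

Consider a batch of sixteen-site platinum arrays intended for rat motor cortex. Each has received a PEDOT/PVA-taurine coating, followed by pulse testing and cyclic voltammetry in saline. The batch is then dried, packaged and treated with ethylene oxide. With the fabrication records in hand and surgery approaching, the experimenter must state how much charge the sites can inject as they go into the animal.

Most people would quote the fabrication value, perhaps after confirming that charge storage capacity has held. Yet this processing tends to reduce the injection limit even while storage appears intact. The evidence is limited, so find the size of the loss directly.

Once the arrays are aerated and fully rehydrated, deliver balanced biphasic pulses in saline. Find the current at which the end-of-cathodic-phase voltage, less the access voltage, is −0.6 V versus Ag/AgCl. The limit equals current × phase width ÷ geometric area. This result replaces the fabrication value as the baseline.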